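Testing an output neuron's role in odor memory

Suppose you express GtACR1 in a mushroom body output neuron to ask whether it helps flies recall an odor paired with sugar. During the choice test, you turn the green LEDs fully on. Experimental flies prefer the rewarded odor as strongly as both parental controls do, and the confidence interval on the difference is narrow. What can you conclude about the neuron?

You can conclude only that no effect was detected at that light dose. Behavioral effects need not grow with brightness. A phenotype present in dim light can vanish at full power, and activation effects can even reverse. Additional flies sharpen the estimate at one dose while revealing nothing about the others.

Repeat the experiment at 1, 5, 20 and 100 percent of maximum, with both parental controls at each level. Illuminate only during the choice, keep pulse timing fixed, measure irradiance at the fly, and check that walking is normal.

For each level, subtract the control mean from the experimental mean and attach a confidence interval. Correct for multiple comparisons and test the genotype-by-dose interaction. Extend the series if an effect appears only at one end, and report every level.

A dim-light deficit that replicates in fresh flies supports a role in recall under those conditions. Reserve "not required" for negligible effects throughout, with inhibition verified. Evidence for disappearing phenotypes is still limited, and full power sometimes works well, so each driver needs its own series.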